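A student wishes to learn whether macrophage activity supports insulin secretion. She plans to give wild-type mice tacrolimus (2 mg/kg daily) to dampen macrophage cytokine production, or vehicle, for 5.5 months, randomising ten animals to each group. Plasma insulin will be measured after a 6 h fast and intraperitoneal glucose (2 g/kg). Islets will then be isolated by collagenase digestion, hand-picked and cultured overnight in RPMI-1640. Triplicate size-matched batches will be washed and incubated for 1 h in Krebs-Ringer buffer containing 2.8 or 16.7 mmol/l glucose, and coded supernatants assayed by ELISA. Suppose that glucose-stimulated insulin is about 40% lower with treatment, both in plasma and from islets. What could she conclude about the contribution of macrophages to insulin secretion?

The inference requires tacrolimus to affect insulin secretion mainly through macrophages. Tacrolimus binds FKBP12 and inhibits calcineurin, which beta cells themselves use to sustain insulin transcription, granule production, proliferation and survival. Direct beta-cell impairment is a major reason the drug causes diabetes after transplantation. At 2 mg/kg daily for 5.5 months, this route could readily account for the entire 40% fall. The drug's main immune target is also the T cell, so even its immune effects cannot be assigned to macrophages.

Isolating the islets might appear to remove the problem, since overnight culture and washing reduce drug exposure. However, months of altered gene expression and depleted insulin stores need not reverse overnight. Size matching controls for islet size, but not for insulin content or beta-cell competence. Agreement between plasma and islets therefore places a persistent defect within the islet without identifying the cell on which the drug acted. The same result would be expected if macrophages contributed nothing.

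She could conclude that chronic tacrolimus impairs glucose-stimulated insulin secretion, most likely by acting directly on beta cells, but could draw no conclusion for or against a macrophage contribution. The intervention should be changed before committing to the long study. Suitable options are depletion with an anti-CSF1R antibody, or clodronate liposome treatment of isolated islets with empty-liposome controls, followed by macrophage add-back. She should verify depletion in the islets and report secretion alongside insulin content. A fall on depletion that is reversed by restoring macrophages would support her hypothesis.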